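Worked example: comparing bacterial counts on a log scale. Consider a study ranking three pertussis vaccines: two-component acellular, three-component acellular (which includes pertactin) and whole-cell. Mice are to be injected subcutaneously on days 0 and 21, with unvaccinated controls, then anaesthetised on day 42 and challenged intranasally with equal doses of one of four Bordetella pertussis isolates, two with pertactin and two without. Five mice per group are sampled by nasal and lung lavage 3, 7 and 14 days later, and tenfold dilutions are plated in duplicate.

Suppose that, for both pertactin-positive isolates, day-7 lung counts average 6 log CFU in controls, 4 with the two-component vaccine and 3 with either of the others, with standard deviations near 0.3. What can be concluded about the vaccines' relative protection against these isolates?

Each count represents bacteria that reached the lung, persisted for seven days, were washed out and grew into colonies. Some inoculum is swallowed or stays in the nose, but identical dosing under anaesthesia should make that loss similar across groups.

The larger loss comes at lavage, which leaves behind organisms attached to cilia or held within cells. A constant recovery fraction subtracts the same amount from every log count and leaves the differences intact. Vaccination could alter that fraction, for example through antibodies to adhesins, but erasing even the smaller gap would require tenfold poorer recovery in the three-component and whole-cell groups than in the two-component group. That is unlikely for the same isolate living mainly on airway surfaces. Blocking attachment would, if anything, make bacteria easier to wash out.

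At plating, antibody-mediated clumping could turn several organisms into one colony, but it too would need to differ tenfold between vaccinated groups. Nor should the lowest counts be at the detection limit: 1,000 CFU in roughly 1 mL gives about 100 colonies from 0.1 mL plated undiluted.

With five mice and standard deviations of 0.3, a difference between means has a standard error of about 0.19 log and a 95% interval of roughly ±0.44 log. A one-log gap is therefore clear, corresponding to about a fourfold to 27-fold difference.

All three vaccines thus protect against both pertactin-positive isolates, as measured by day-7 lung counts. The two-component vaccine reduces counts 100-fold (99%), and the other two reduce them 1,000-fold (99.9%), leaving a tenth as many bacteria. The three-component and whole-cell vaccines are indistinguishable at this precision. Whether pertactin explains the three-component advantage is tested by the pertactin-negative isolates, while nasal protection must be read from the nasal counts.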